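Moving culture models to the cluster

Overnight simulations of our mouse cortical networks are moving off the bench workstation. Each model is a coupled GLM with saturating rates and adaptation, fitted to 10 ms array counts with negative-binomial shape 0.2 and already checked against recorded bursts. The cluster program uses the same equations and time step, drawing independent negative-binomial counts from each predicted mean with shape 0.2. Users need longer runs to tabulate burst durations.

Simulated bursts arise when recurrent excitation holds firing high, and chance runs of empty bins seem to help end them. Substituting Poisson draws can prolong them. The cluster preserves the fitted distribution, so an ordinary transfer is appropriate.

1. Copy all parameters unchanged, because both machines implement the same random process.
2. Compare a short free run with the workstation's burst statistics to catch copying mistakes.
3. Launch the long jobs and tabulate durations directly, since no sampling correction or refit is needed.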